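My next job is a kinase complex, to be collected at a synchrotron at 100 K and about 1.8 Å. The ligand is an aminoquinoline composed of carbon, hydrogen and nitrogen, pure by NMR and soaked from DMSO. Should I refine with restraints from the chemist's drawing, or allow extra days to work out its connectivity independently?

The usual fear is a contaminated bottle, which the NMR answers.

More interesting is that an intense beam comes between that spectrum and my map. A procedure can rearrange what it is meant to report, given a susceptible bond. Iron added to enzyme assays can swap a peroxide product for its isomer, probably by cleaving the peroxide. In quinoline N-oxides, oxygen can hop from nitrogen to carbon, apparently during collection, so there I would locate it in omit density and deposit what I saw.

But this quinoline contains no oxygen. There is no N–O bond to rearrange, and so no such isomer to hunt for. I will generate restraints from the drawing, refine, validate the fit as usual, and deposit the supplied compound.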